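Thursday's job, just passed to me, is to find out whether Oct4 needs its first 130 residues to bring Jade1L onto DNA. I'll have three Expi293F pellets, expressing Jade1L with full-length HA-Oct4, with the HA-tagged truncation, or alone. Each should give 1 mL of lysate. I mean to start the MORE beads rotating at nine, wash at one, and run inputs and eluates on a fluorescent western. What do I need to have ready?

The item missing from our usual setup is MG-132. Between nine and one, the truncation will be sitting in a lysate that appears to degrade it, cold room and cocktail notwithstanding. I could end up writing "binds poorly" about a protein that was gone by lunch, with a healthy nine o'clock input to reassure me. MG-132 appears to head that off.

I'll make a 10 mg/mL stock in DMSO and pipette 2 µL into each 1 mL lysate, giving 20 µg/mL. All three tubes get it, plus cocktail, before any beads go in. The dilution and binding buffers need it too, or I'll dilute the protection away. Binding will be at 4 °C in 100 mM KCl, with three washes in the same salt.

I expect less Jade1L in the full-length input, since that construct lowers it. So I'll work out eluate over input for each tube and take off the Jade1L-alone value. With HA recovery similar and binding unsaturated, I'll call the N terminus important for recruitment only if the truncation's corrected value is clearly lower.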